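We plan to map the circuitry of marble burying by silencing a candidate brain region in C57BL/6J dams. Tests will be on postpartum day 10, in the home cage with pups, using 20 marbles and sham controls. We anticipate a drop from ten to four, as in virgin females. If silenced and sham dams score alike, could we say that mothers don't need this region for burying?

Best answer: Look at where your anticipated numbers come from. Any rule tuned on one group tends to paint a different group in its image. Vessel-tracing software trained on eye and chick membrane pictures can draw fine networks inside a single thick skin vessel, possibly because such widths are new to it.

Your forecast supplies burying that won't be there. Dams with pups cover about one marble, so both groups will sit near zero, and you could wrongly dismiss an essential region.

You need to remove the litter, as switching cages won't lift that floor. Keep the pups warm in another room, acclimate each dam for 30 minutes, then test for 20. Interpret a null only if shams bury substantially. Estimate the effect in separated dams, too. Repeated low-dose citalopram can push them back to the floor without affecting virgins, so your silencing effect may not transfer either.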